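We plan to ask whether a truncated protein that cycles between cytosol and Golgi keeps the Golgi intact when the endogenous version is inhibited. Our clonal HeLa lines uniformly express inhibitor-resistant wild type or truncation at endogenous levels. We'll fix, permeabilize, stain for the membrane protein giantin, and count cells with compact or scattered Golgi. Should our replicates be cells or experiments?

Unequal expression would be most people's concern, but your matched lines dispose of it.

You are also examining a partly soluble protein's behaviour in treated cells, where loose material can escape and anchored material gains prominence. Poor targeting can then look normal, probably through extraction, and real targeting can disappear. Labs' results are mixed, so claims that a domain is needed for targeting require a live check of the organelle's share.

That error, however, needs the protein's own distribution to be the readout. Yours is Golgi shape, reported by giantin, and you don't need the construct's signal even to select cells. Much of the truncation could wash away without changing a score.

Go ahead with fixed cells, treating independent experiments as replicates. Run at least three, score blind, and compare the percentages of cells with a compact Golgi. Report the result as the truncation's ability to maintain Golgi structure.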